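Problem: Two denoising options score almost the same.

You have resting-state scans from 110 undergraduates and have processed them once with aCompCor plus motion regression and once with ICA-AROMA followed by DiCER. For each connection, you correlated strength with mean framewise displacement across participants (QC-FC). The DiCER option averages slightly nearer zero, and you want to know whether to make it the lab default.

Declaring a winner now could reward a lucky run. ICA starts randomly, the effect survives cohort averaging, and DiCER amplifies it. Mean QC-FC can shift by around 0.1 on identical data.

Rerun ICA-AROMA about ten times per participant with different recorded seeds, confirming that the decompositions differ. Redo every later step each time, including tissue and DiCER regressors. Calculate QC-FC per repetition, then report the mean and range of its signed mean and median absolute value. If aCompCor, which needs only one run, lands inside that range, call the ranking run-dependent.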